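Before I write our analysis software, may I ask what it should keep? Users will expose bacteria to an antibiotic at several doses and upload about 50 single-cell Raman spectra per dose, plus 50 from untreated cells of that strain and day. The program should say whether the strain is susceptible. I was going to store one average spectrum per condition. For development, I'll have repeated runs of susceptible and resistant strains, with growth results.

Keep every cell's spectrum, and make a scatter plot the first output. After two hours of gentamicin or amoxicillin, a susceptible laboratory E. coli strain contains cells shifted one way, cells shifted the other way and unchanged cells. Its average understates the response. Any uploads that behave similarly would lose that information for good.

Have the program remove background, normalise over 650–1750 cm⁻¹ and subtract the matched control mean. For a susceptible strain near and above its growth-stopping dose, show treated and untreated cells on the first two principal components, by dose and day.

Offer averaging when the displacement is one-sided and the mean is clear. When there is no displacement, prompt users to check their signal and confirm drug activity by plating. When both tails appear, offer a radial-kernel support vector machine for that drug, trained on full spectra from untreated and inhibited susceptible cells. It should label each new cell and return the majority.

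Which route gives better susceptibility calls remains open. Score both against growth on days outside the training set, resistant strains included, and make the winner the default.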